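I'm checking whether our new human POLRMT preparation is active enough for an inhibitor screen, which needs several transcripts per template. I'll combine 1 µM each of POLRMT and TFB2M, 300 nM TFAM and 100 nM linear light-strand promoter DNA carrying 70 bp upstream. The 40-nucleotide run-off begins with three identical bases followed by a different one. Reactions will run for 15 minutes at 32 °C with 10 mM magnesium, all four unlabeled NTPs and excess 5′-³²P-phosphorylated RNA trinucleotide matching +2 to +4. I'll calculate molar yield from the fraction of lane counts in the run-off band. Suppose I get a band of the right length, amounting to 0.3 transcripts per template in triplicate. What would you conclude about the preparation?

A yield of 0.3 transcripts per template means 30 nM labeled run-off from 100 nM DNA. With polymerase in tenfold excess and fifteen minutes to work, the tempting reading is that the preparation is mostly inactive or fails to recycle, and so falls short for the screen.

But if the enzyme were actually good and every measurement accurate, where would the missing transcripts be? The label enters only when a chain starts with the trinucleotide. All four NTPs are present, so POLRMT can also start normally at +1, and every transcript made that way is invisible. The fraction of lane counts, multiplied by the trinucleotide input, therefore measures only primed transcripts.

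Is that competing route likely to matter? I think so, because it is the enzyme's normal reaction and nothing here suppresses it. An excess of trinucleotide over template does not ensure that it beats the initiating nucleotide for the start site. Matching +2 to +4 helps fix its register across the repeated bases, but does not make priming obligatory. If one start in ten used it, the true yield would be three per template. If nearly all did, the yield really would be poor. Triplicates cannot distinguish those cases.

The other explanations trouble me less. Three TFAM molecules per template is a reasonable ratio, 70 bp upstream accommodates its binding site, and the magnesium and temperature are ordinary. The 5′ phosphate should not prevent extension from the other end. Slippage on the opening repeat could shift the length slightly, but would hardly conceal a tenfold greater amount of labeled product.

I would conclude that the preparation makes promoter-directed run-off, and that 0.3 per template is a lower bound which neither qualifies nor disqualifies it. I would repeat the reaction once without the trinucleotide, using α-³²P-UTP at known specific activity and correcting for the number of uridines in the transcript, then judge the preparation on that yield. I am confident that the present assay cannot establish total turnover. I expect the true figure to be higher, but cannot yet say that it reaches several per template.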